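An embryologist using a mouse advertised as labelling two hindbrain segments would reasonably think that unlabelled neurons were born elsewhere. Yet the TgHoxa3-Cre line omits the tail end of one segment, and all the neurons arising there. A label can be right about what it marks and still leave much unmarked.

Now take a problem from regeneration research.

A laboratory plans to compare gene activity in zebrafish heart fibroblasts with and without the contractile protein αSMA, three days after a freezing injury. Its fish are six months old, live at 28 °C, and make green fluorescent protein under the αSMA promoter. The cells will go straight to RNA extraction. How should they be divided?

Sorting by colour would again treat a blank as an identification. Cells that contain αSMA but don't glow would be the omitted neurons, slipping into the comparison group and making genuine differences fade.

The gap here might be one of timing, so the date matters as well as the choice of line. In mice four days after a heart attack, most glowing cells contain αSMA, but about 80% of cells containing it stay dark, probably because the reporter lags. By day 10, agreement is above 90% in both directions.

The fish may have no such delay. To find out, stain day 3 cells for both proteins, using an antibody validated in zebrafish. Sort by colour only with comparable agreement and under 10% contamination of the dark group. Failing that, validate a later day, or fix the cells, test their RNA quality, and sort on αSMA itself.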